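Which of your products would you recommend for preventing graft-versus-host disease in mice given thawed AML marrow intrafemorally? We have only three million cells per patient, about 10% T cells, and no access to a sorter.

I don't sell products, but I'd use magnetic CD3 depletion, which needs no sorter. Either of these works:

- Miltenyi human CD3 MicroBeads with an LD column give stringent depletion.
- STEMCELL's EasySep Human CD3 Positive Selection Kit II is column-free. Keep the poured-off fraction.

Thaw with DNase, filter, and rinse well to maximize recovery. Expect roughly two million cells, and aim for under 0.5% T cells, checked with CD5 or CD2. Practice on a spare sample first.

If you can't afford the losses, give OKT3 (Bio X Cell sells it) intraperitoneally at about 5 to 10 mg/kg at transplant. If preincubation is your only control, switch to the tail vein, since coated T cells may escape clearance inside the femur, especially with slow AMLs. That varies between labs, so check blood monthly for human CD3 and weigh weekly whichever you choose.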